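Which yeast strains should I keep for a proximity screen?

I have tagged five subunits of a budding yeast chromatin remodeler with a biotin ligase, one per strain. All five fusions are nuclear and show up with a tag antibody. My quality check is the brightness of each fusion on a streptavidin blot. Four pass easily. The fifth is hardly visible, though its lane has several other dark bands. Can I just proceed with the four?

Keep the fifth until you have examined those other bands. Self-labeling reflects both whether the enzyme works and whether the bait accepts biotin well. A reluctant acceptor can carry a fully active ligase and mark its neighbors far more heavily than itself, so your check can discard a good strain.

Run all five beside a nuclear ligase-only control, which reveals naturally biotinylated proteins and nonspecific labeling. Pass any correctly localized fusion that labels other proteins above that background. If one labels nothing, check expression, enzyme activity and biotin supply.

Your panel also gives you the reverse experiment for free. Cut blots into strips, probe some with subunit antibodies and others with streptavidin, and line them up. Does the fifth bait label the other subunits strongly? Is the untagged fifth subunit present but scarcely labeled in the other four strains? Two yeses point to a poor substrate. In that case, its absence from the other screens would be no reason to exclude it from the complex.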